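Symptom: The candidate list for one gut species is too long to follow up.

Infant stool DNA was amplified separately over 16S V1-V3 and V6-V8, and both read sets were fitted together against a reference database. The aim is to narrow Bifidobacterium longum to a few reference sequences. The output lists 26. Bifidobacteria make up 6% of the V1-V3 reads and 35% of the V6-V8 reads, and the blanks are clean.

The roughly sixfold gap between regions is the clue. The model expects a reference to contribute equally to every region it amplifies. When PCR favors V6-V8, it can absorb the surplus by adding references predicted to amplify only there. Sequencing errors draw in close relatives too, so a second region can lengthen the list.

To diagnose this, reconstruct the entire sample from V1-V3 alone and V6-V8 alone, keeping the joint run's settings. From each of the three outputs, collect all B. longum groups, including small ones. Share each group's frequency evenly among its references and normalize within the species to get p. Then calculate ambiguity, the effective number of candidates, as exp(−Σ p ln p). If the joint value exceeds either other value, see whether its extra references amplify only in V6-V8.

Work from the least ambiguous list and record all three values. Picking the narrowest run is not a validated rule, so check its candidates against both read sets and, if possible, an isolate's full-length Sanger sequence.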